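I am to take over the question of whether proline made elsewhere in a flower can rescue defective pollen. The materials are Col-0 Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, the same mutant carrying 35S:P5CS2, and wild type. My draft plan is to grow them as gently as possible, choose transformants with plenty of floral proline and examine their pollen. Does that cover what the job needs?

The gentle growing is the part I have to change. On normal watering, this mutant has low inflorescence proline even with 35S:P5CS2. I would end up rejecting usable lines, or scoring pollen in flowers that never had the supply I meant to test. Picking the best rosettes won't protect me, since expression and proline can start high and fall at flowering.

Mild salt puts floral proline back at about the unstressed wild-type level. Most likely it relieves silencing of the transgene, but I can use the effect without proving that.

So first, I keep the transformants, including any with poor floral readings. Second, I watch for the onset of flowering and switch at that point to watering with 100 mM NaCl twice a week. That is 5.84 g per litre, and I continue until the experiment is over. This is the step I most need on my calendar.

Third, the wild type and the untransformed mutant get the same solution on the same days. If I salted only the transformants, I couldn't tell the construct's contribution from the treatment's. I'll also leave a few wild-type pots on water so that I have an unstressed value for comparison.

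Fourth, I assay inflorescences and score pollen from the same plants. My instinct is to worry that stress will damage the pollen further, but this regime causes no evident worsening. It brings no rescue either, so I should expect about half the grains to stay defective. The 35S promoter is essentially off in maturing pollen, whereas expressing P5CS2 in the pollen itself rescues it fully.

What I gain is a negative result that cannot be put down to low proline in the flower as a whole. I'll have the salt solution ready before the first buds open.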